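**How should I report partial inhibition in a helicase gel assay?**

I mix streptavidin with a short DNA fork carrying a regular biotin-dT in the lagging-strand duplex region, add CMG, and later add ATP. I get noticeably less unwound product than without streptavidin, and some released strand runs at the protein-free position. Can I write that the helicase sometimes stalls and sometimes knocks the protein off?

**Best answer**

Neither claim follows yet. Your streptavidin was present while CMG was trying to load, and on a short fork that alone can roughly halve the product, probably through steric interference.

Rearrange the additions. Incubate 50 nM CMG with 5 nM uncoated fork and 0.1 mM ATPγS for two hours at 37°C. Saturate the biotin sites with your blocking protein next. Finally, supply 2.5 mM ATP and excess free biotin for 10 minutes at 30°C. Put your original order and a no-block control on the same gel. If the inhibition disappears when CMG goes first, it was a loading defect. Some fork designs are unaffected, which is why you need the comparison.

As for the protein-free strand, streptavidin leaves regular biotin-dT spontaneously when the DNA is double-stranded. It stays on single strands, so an oligo control would falsely reassure you. Switch to traptavidin or a PEG4 linker, and verify that the intact fork keeps its gel shift through a mock reaction containing free biotin but no helicase.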